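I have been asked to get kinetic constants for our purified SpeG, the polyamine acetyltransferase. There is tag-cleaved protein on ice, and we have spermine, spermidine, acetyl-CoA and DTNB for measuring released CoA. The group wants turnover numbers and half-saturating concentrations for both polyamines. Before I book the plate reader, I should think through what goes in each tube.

Above all, I must keep the test polyamine in every enzyme dilution. I will use 4 mM for storage and 0.4 mM in the working stock, counting the carryover. Then I will pre-incubate at each test concentration until longer waits stop changing rates, and start with acetyl-CoA.

Polyamine also binds between SpeG's subunits and may prime it. My habit of adding buffer-diluted enzyme last could understate efficiency roughly a thousandfold and make spermine curves sigmoidal. Priming may not explain that whole gap, so I will run unprimed enzyme alongside under identical conditions.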